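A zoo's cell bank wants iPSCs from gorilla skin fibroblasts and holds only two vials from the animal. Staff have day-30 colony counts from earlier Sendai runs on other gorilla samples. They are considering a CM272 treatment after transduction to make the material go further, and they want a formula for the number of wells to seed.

A colony appears only when a cell receives the vector, keeps making the factors long enough, and responds to them. Call the successive probabilities d, m and r. With N cells in each of W wells, the expected count is C = W × N × d × m × r.

CM272 helps the factors bind chromatin, which raises r. With lentivirus in human fibroblasts, factor expression is unaffected and yield roughly triples. Borrowing that multiplier assumes that m also stays constant for Sendai. However, Sendai depends on continued RNA replication, and the drug induces interferon response genes. If m approaches zero, no practical increase in W or r restores C. In human cells, the combination can indeed give no colonies. That evidence is slim, the interferon explanation is unproven, and applying it to gorilla cells is a precaution.

1. Decide on the vector first. Omit CM272 from Sendai production, or establish episomal delivery and treat after transfection. This choice matters most.
2. Calculate untreated efficiency, e, as colonies divided by cells seeded for that vector. Set W = target colonies / (N × e), round up, and allow for variation between animals.
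3. If the drug remains of interest, titrate it on replaceable cells, starting at 200 nM for 48 hours. Look for lower H3K9me2 relative to total H3 with growth preserved, because modestly higher doses slow proliferation.
4. Measure OAS1, MX1 and MX2 after treatment, using assays valid for the species. If they rise, enter zero for treated Sendai wells in the plan. Do not rely on washout, which is untested.
5. Limit the combination to three wells beside three vehicle wells from the same animal. Track vector RNA and viability for a week. Loss of RNA from healthy cells suggests restriction rather than toxicity.
6. Compare efficiencies around day 30 before exposing any irreplaceable cells to the drug.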